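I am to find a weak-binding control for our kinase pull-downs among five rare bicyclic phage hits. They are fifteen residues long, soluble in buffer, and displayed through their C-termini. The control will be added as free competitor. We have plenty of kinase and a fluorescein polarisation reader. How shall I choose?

I would be measuring a decorated molecule and then using a bare one. Even small decorations can rearrange contacts. In NMR, an innocent-looking reference label can restrict a carrier protein's flexible arm, probably by docking on its surface.

If fluorescein hampers one of my peptides, searching for weakness will favour precisely that artefact. My supposed negative control might then compete strongly.

I am tempted to trust the end that held the phage, but dye there can disguise nanomolar affinity as micromolar. The evidence is thin, so I cannot assume the other end is safe either. I will order all five unlabelled, measure them by surface plasmon resonance, and accept a control only if it binds weakly in that form.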